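Thin, dark larvae that have stopped feeding are what you may find if you halve a nematode's ration of heat-killed bacteria. Live bacteria can be diluted far more before the worms arrest. Heating probably destroys some nutrient, still unidentified, so the full ration only just suffices.

Notice what is general here. Success on the standard recipe tells you nothing about your margin, and a seemingly mild cut can cross a threshold.

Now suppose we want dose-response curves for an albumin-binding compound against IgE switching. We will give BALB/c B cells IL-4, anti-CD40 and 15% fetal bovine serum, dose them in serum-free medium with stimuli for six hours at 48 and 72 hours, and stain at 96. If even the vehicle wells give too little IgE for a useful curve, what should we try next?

We too have made a cut that sounds mild, just twelve hours out of ninety-six. But a complex supply carries many things, and the most demanding process suffers first when one is withdrawn. Serum is our ration, and IgE switching is our passage to adulthood. It will read low, and we could waste weeks replacing perfectly good cytokine.

The worms can't tell us what is missing. For them, we would go back to full rations, but here serum would soak up our compound. Fortunately we know the ingredient. Serum contains glucocorticoids, which, despite their immunosuppressive reputation, promote IgE switching. Those two short gaps reduce IgE and leave IgG1 almost as it was. So add dexamethasone during both, starting at 100 ng/mL, then wash and restore the serum. Try several doses, because you can overshoot, and give every well the one that brings vehicle IgE level with continuous serum.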